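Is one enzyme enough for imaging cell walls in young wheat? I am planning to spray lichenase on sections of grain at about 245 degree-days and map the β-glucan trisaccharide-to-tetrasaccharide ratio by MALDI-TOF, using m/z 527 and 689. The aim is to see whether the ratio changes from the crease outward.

Your two peaks arise when lichenase cuts mixed-linkage β-glucan into fragments mostly three or four glucose units long, which are detected as sodium adducts. They are the main products of the digest, and the enzyme leaves arabinoxylan as a polymer.

A second enzyme matters when people use xylanase to look for ferulate at this age. In at least one wheat cultivar, that releases intense ladders of acetylated arabinoxylan fragments, with isotopes at m/z 745 and 877, just where feruloylated fragments are expected. Weak peaks attributed to those fragments become recognizable when acetylxylan esterase is added.

Because you are using lichenase, you will not release those ladders, and your products lie at other masses anyway. An esterase would have no interference to remove.

Apply the enzyme evenly, incubate in a humid chamber, and include the usual enzyme-free section to check for endogenous sugars of the same masses. Then go ahead with lichenase alone, dividing 527 by 689 wherever both are clearly above background.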